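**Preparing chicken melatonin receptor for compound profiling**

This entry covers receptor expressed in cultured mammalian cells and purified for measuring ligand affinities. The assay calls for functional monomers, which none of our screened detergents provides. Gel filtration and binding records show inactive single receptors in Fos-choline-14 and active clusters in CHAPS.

1. Extract with 0.25% Fos-choline-14 plus 0.1% CHAPS (w/v), because the former disperses receptors and the latter preserves binding.
2. Use 0.1% of each on both columns. Never let CHAPS outweigh Fos-choline-14, since CHAPS-rich buffers bring clusters back.
3. Resist raising CHAPS to its critical micelle concentration (about 0.5%), as Fos-choline-14 furnishes the micelles.
4. Check monomer size and binding, because these amounts are established only for yeast-expressed MT1. When adjusting, hold Fos-choline-14 steady and adopt the lowest effective CHAPS level.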